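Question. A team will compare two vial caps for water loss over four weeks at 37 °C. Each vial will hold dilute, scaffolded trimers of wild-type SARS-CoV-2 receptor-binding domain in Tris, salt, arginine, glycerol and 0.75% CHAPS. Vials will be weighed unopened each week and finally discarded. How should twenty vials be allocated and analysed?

Model answer. An additive in large excess can alter what it is meant to support, as when saline enables gold nanoparticles to make lipid vesicles leak. Here the protein melts near 37 °C, against 49 °C without detergent, probably owing to CHAPS. Such shifts vary in size and direction between reports, so a test of folded protein would need its own melting curve and a hold near 25 °C.

To mislead, however, unfolding must affect the readout. This readout is mass, which unfolding does not change, and both caps cover the same liquid.

Keep 37 °C. Assign ten vials to each cap, randomise shelf positions, and fit one mass-loss slope per vial. Compare the two groups of slopes, treating vials as the replicates, and report the difference with its confidence interval.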